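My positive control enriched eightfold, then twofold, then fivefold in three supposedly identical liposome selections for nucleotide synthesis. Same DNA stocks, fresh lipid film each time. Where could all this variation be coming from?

The fresh films are my first suspect, though recovery could contribute. In order of likelihood:

1. Vesicle size changes with each film, and larger vesicles let inactive templates hitchhike with active ones. Use one aliquoted batch of lipid-coated beads and aim for 0.1 to 0.3 templates per vesicle.
2. Expression varies with PURE handling. Use single-use aliquots from one batch.
3. Nucleotides may leak and feed inactive neighbors. If separately loaded inactive vesicles amplify more beside producers than alone, try freshly coated beads with about 30 mol% cholesterol to reduce permeability.
4. External DNA survives and dilutes the enrichment. Check digestion with a spike added outside the vesicles.
5. Recovery PCR distorts ratios. Measure by qPCR before amplifying.

Run three films side by side with one master mix, processing each in duplicate. Differences between films implicate the vesicles, differences between duplicates implicate recovery, and agreement throughout points to day-to-day reagent handling.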